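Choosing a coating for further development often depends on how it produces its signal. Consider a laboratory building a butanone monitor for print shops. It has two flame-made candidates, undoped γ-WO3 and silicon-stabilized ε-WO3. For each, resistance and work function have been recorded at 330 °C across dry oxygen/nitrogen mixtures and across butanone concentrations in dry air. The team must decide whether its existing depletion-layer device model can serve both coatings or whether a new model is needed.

A hurried analysis could reject the model for the undoped coating because of an electron affinity shift that was never there. On flame-made γ-WO3, varying oxygen can produce a non-monotonic relation between resistance R and work function φ. Offsets from a regression through such points reflect the chosen fitting window. Molecular oxygen adsorption is the suspected cause, although evidence remains scarce.

Qualify each coating separately, because one phase may provide a reference when the other does not. Require R and φ to grow reversibly with oxygen, and ln R to vary linearly with φ. Present any failing series as unfitted observations.

Then base the modeling decision on each butanone series, which may be log-linear regardless:

ln(R/R_air) = Δφ/(mkT).

At this temperature, a tenfold resistance change corresponds to about 120m meV. A straight line with m in the neighborhood of one justifies provisionally keeping the depletion model, although proportional dipole changes remain possible. A much smaller m suggests that the model omits something. Examine probe noise and obtain spectroscopic evidence before choosing a replacement mechanism.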